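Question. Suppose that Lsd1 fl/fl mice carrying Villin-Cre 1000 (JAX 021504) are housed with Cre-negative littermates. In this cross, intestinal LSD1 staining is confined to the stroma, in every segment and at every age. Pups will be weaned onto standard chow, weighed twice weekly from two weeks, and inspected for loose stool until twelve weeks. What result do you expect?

Model answer. A tissue knockout is being judged by the health of the whole animal. Such a test can give a false negative if enough cells keep the gene to sustain the organ. This is probably why Lsd1 mice made with the constitutive Robine Villin-Cre can look well, as 10-40% of their epithelium may remain intact. Laboratories differ in their findings, so coverage needs checking for each cross.

Here the stated staining settles it, because no LSD1-positive epithelium remains to compensate. The ordinary littermate comparison is sound as it stands. Expect knockouts to fall behind in weight from two to four weeks, and most to develop diarrhea by twelve.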